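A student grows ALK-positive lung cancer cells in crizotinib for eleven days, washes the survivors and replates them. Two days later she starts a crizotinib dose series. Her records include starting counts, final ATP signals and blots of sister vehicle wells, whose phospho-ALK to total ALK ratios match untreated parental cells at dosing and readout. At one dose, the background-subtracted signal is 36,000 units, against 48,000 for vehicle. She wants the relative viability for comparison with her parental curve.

Start with what each well measures. Let U be the final signal from survivors whose ALK is active, and let T be their signal at the test dose. The desired relative viability is V = T/U.

The vehicle wells actually supply C = U(1 − b), where b is the fraction of signal lost to inhibition left over from pretreatment. Assuming the test dose determines T, the observed ratio is T/C = V/(1 − b).

When a target stays suppressed after washing, as can happen the day after alectinib removal, b may exceed zero and the cells look more tolerant than they are. Fresh medium alone cannot exclude this. The check is target recovery, (r_washout − r_on-drug)/(r_parental − r_on-drug), where r is phosphorylated over total ALK.

Here r_washout equals r_parental at both ends of the assay, so recovery is 1. There is no leftover ALK suppression, and C can be taken as U.

Ordinary vehicle normalisation therefore applies, giving V = 36,000/48,000 = 75%. She should calculate the other doses in the same way and compare the curve with the parental one as planned.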